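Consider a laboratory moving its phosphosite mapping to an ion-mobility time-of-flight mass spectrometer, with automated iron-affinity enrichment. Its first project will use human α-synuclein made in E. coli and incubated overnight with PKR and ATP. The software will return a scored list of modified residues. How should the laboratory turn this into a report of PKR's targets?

A score cannot show who added a phosphate. About half the sites found on this substrate with PKR also appear, intermittently, with ATP alone. Because laboratories' results differ, check the batch using at least three reactions with kinase and three without, processed identically. If controls contain sites, start by seeking normalised peak-area increases beyond replicate scatter.

For a shared site, "detected with and without PKR" is safe to write. "Phosphorylated by E. coli" or "not a PKR target" goes too far. Report it as a possible target unless it rises reproducibly.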